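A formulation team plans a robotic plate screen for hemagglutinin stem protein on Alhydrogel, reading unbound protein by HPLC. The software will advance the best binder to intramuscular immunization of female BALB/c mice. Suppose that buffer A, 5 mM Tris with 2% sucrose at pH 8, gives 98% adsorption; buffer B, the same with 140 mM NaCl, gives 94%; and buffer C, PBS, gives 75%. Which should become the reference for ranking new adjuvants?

Two alum preparations can each bind over 90% of the stem protein and still differ in potency. At the same pH, the one in NaCl-free Tris–sucrose gives mice lower antibody titers and weaker protection than the one with 140 mM NaCl.

Question 1. What goes wrong if the software chooses?

It advances A, the weak formulation. HPLC measures how much protein remains free, and greater precision in that measurement does not reveal the immune response. The loss is large enough to matter: without salt, even about ten times an otherwise protective antigen dose can fall short. Every new adjuvant ranked against A would look better than it deserves.

Question 2. Should C be discarded for leaving a quarter of the protein unbound?

No. Binding of 70–80% is normal for this protein in PBS, and the formulation still raises higher titers than the NaCl-free one. PBS made with 1 mM KH2PO4, 3 mM Na2HPO4 and 155 mM NaCl at pH 7.4 is an acceptable alternative. A 90% cutoff would throw it out while retaining the poorer vaccine.

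Question 3. How should the team prepare and check its reference?

First, program the robot to deliver 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8 in the complete mixture. If a gel stock in water supplies one tenth of the volume, the remainder needs each solute at its target divided by 0.9, or about 156 mM for NaCl. Second, measure adsorption in that mixture as 100 × (total protein − free protein) / total protein. Third, immunize mice and measure stem-specific IgG. One option is 0.1, 1 or 10 µg of antigen with a fixed 50 µg of adjuvant in 100 µl, given intramuscularly on days 0 and 21.

The team should override the ranking and advance B.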